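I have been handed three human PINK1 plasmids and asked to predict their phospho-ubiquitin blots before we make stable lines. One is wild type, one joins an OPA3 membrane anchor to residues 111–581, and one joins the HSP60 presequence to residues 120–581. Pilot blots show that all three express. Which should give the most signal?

My first instinct is the anchored one, since it should pile up on mitochondria and similar fusions reportedly recruit Parkin. But activation seems to need engagement with the TOM import complex, which that anchor bypasses. I will predict plenty of uncleaved protein and little or no phosphorylation, even after depolarization.

The HSP60 version takes the right route but starts too late. Residues 111–135 form a predicted helix that packs against the C-terminal extension, so I expect this one to fail too. That leaves wild type.

I need to add HSP60–PINK1(111–581), which separates route from truncation, and kinase-inactive D384A. I will express everything at controlled levels in knockout cells, compare vehicle with three hours of 10 µM CCCP, and confirm OPA1 cleavage. I will blot mitochondrial PINK1, phospho-Ser228 PINK1 and phospho-Ser65 ubiquitin separately, normalizing each to mitochondrial loading and then to depolarized wild type.

The anchoring evidence is narrow and other labs' findings are mixed, so I must test my prediction. If the anchor gives a signal, I will titrate expression and compare phosphorylation with Parkin recruitment.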